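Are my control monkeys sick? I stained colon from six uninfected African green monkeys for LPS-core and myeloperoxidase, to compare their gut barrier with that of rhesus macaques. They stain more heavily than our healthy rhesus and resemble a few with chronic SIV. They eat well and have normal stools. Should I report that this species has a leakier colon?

No. Healthy green monkeys can stain this heavily with intact epithelium and almost no LPS in peripheral nodes. Local signal also reflects uptake, retention and resident cells, so it cannot rank species by leakiness.

Use those six as the green monkey baseline, and judge disease by change within each species. Stain claudin-3 and calculate 100 × damaged length / total epithelial length, then stain axillary nodes for LPS and E. coli. Continuous epithelium and clean nodes indicate containment. Few healthy green monkeys have been characterized, so confirm both in yours.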